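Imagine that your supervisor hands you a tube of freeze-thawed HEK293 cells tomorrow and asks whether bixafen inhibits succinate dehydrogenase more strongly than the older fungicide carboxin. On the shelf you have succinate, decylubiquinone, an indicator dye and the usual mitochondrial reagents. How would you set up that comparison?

Most of you would mix in the decylubiquinone and start titrating. But in this preparation, that ingredient changes bixafen's measured strength. For carboxin, you'll have to find out.

So follow electrons from succinate to cytochrome c, which requires no extra quinone. Choose doses giving about half inhibition, and run replicates with and without 80 µM decylubiquinone, each with solvent controls and malonate blanks. Complex III lies on that path, so test for its inhibition by feeding glycerol-3-phosphate instead. Does quinone move the percent inhibition? Then leave it out, or say exactly how much you used.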